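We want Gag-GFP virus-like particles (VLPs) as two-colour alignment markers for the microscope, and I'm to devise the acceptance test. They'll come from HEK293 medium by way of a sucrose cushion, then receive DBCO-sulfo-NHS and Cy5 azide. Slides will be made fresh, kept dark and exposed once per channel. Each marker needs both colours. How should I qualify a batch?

Bleaching is the usual concern with markers, but a single exposure makes it minor. What bothers me is needing a property of particular objects when the easiest assay sums over everything. Other contributors inflate such sums, as when a drug's disappearance from liver microsomes is all booked as metabolism although some vanishes for unexplained, non-metabolic reasons.

Here, extracellular vesicles in the pellet would add Cy5 without GFP, and I could pass a bright batch containing few usable markers. VLPs needn't react like vesicles from the same culture. The vesicles can monopolise this label, leaving around 95% of VLPs without detectable dye.

So I'll label matched mock-transfection vesicles and see whether their dyes per particle, multiplied by the batch's vesicle fraction, reproduce its average. Acceptance will rest on the imaged share of green spots carrying Cy5. If both tests point to vesicles, I'll try encoding the second colour genetically.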